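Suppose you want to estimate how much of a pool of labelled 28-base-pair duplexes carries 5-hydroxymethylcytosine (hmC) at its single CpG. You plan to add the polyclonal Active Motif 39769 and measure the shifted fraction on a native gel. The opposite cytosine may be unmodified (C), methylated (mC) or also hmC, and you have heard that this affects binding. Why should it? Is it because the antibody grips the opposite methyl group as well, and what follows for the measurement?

Nobody knows why the opposite cytosine matters, so contact with the methyl group is only a guess. The behaviour itself is clear. On short duplexes this polyclonal binds hmC/mC and hmC/hmC, but barely binds hmC/C, even at 1:100. That is enough to derive a method.

Start with what makes a band. A labelled molecule shifts when antibody holds on to it, so each kind of duplex contributes its share of the pool, f, multiplied by its probability of being bound, p. Ignoring background:

Shifted fraction = f(hmC/C) × p(hmC/C) + f(hmC/mC) × p(hmC/mC) + f(hmC/hmC) × p(hmC/hmC).

The quantity you want is the sum of the three f values. For the shift to track that sum in any mixture, all three p values must be equal. Here p(hmC/C) is close to zero, and the first term nearly vanishes. If half of the hmC duplexes were hmC/C and half were hmC/mC, calibration against hmC/mC would report only about half of the true amount.

Next, consider the usual control. An mC/mC duplex measures p(mC/mC), which is also close to zero. That shows that methylation alone gives little signal, but it says nothing about whether the three hmC terms are weighted equally. Nor can you rescale the result, because the missing share is unknown.

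The solution is to remove the partner. Once the strands are apart, an hmC's chance of being bound no longer depends on what it used to face, whatever the mechanism was. The shift then reports hmC on the labelled strand, without identifying its former partner.

Prepare standards of the same sequence with known fractions of hmC on that strand. Dilute samples and standards, denature them fully at 95°C, and chill them quickly. Short complements can reanneal, so carry an antibody-free aliquot through to confirm that the probe stays single-stranded. Add antibody to the denatured DNA, run the gel, and read the pool's hmC fraction from the standards.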